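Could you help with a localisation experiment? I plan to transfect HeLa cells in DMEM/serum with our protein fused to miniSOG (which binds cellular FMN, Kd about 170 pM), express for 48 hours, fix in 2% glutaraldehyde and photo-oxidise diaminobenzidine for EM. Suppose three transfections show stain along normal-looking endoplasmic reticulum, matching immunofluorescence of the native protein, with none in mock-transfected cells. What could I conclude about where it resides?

MiniSOG generates singlet oxygen, which polymerises diaminobenzidine close to the tag, and glutaraldehyde fixation limits movement of both protein and product. The osmium-stained deposit therefore maps the fusion, and clean mock cells argue against endogenous photo-oxidation as its source.

Could such a tight binder exhaust the cell's FMN? A million cells, each holding roughly 10 micromolar tag in 2 picolitres, would bind about 20 picomoles. Two millilitres of DMEM supplies about 2,000 picomoles of riboflavin, which cells continually convert to FMN as the tag accumulates over 48 hours. Serious depletion is therefore unlikely. Any tag lacking chromophore would simply give less stain, and your visible deposit shows that enough is loaded. The normal ER structure also argues against flavin-starved, damaged cells.

The match with native immunofluorescence provides independent evidence that tagging and overexpression have not redirected the protein, and the pattern holds across three transfections. You could conclude that the protein resides at the endoplasmic reticulum in HeLa cells.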